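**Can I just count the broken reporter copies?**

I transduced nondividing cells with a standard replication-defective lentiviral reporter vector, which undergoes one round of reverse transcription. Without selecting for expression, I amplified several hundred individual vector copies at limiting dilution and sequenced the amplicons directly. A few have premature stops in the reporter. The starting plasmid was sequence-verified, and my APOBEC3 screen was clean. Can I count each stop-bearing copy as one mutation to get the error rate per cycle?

Yes, you can count each one.

That approach goes wrong when a virus replicates for many rounds in a host. There, a defective genome can be copied onward, probably using proteins from intact neighbours in its cell. Several sequences with the same stop then usually trace back to one error and should be scored once, even if they were collected weeks apart.

Your vector goes through only one round, and the cells do not divide. A stop made during that round has no way to acquire descendants, so every copy you sequenced records a separate passage through the cycle. Your clean screen also gives you no reason to set editing sites aside.

Let N be the number of stops produced by a single base change. Count the substitutions that could create a stop in the scored reporter region, and multiply by the number of copies sequenced to get T. Assuming equally likely substitutions, your rate is 3N/T per nucleotide per cycle. Attach an exact Poisson interval, which will be wide with so few events.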